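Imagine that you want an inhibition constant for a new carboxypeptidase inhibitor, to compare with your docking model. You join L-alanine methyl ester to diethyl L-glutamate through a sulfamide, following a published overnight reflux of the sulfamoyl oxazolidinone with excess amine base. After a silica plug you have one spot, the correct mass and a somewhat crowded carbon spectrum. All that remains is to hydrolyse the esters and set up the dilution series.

But whose constant would you be measuring? Hot base may scramble those α-centres, published procedure or not, and up to half your sample could be another diastereomer of identical mass. Look for paired carbon lines and integrate resolved methoxy signals. If you find a mixture, remake it. Heat one ester hydrochloride with sulfuryl chloride, without base, then combine the resulting sulfamoyl chloride with its partner on ice. Add triethylamine last and allow thirty minutes at room temperature. The evidence here is limited, so check that batch too before any enzyme sees it.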